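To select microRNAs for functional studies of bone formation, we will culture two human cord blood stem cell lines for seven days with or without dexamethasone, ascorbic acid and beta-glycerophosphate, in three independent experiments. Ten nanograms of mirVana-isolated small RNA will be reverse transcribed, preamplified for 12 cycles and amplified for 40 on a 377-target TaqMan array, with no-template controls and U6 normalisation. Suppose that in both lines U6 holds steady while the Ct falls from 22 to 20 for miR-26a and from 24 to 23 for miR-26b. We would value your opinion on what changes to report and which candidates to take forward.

A miR-26 molecule spends the culture period largely protected within Argonaute and generally turns over across hours to days. A few minutes of washing and harvesting should therefore change its abundance little, and denaturing lysis then stops both cellular responses and nucleases. Handling would have to differ greatly between conditions to create a twofold or fourfold shift.

Once extracted, the molecule meets primers and probes intended for its close relative as well as its own. Could miR-26a be counted as miR-26b? Assuming similar assay efficiencies, let the initial miR-26b signal be one unit. It rises to two, while miR-26a rises from four to sixteen. Explaining the extra unit entirely by cross-detection requires about one-twelfth, or 8%, of miR-26a to register in the wrong assay. The sequences differ internally and at the 3′ end, where stem-loop priming discriminates, so cross-detection of roughly a percent or less is more plausible. That would barely alter the result, and the less abundant miR-26b is still less able to explain the miR-26a rise.

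Its cDNA then passes through twelve preamplification cycles. Assay-specific bias largely cancels because each target is compared with itself across conditions, and Ct values of 20 to 24 are comfortably away from the range where sampling of scarce templates dominates. Steady U6 at equal input supports the normalisation.

The appropriate report is an approximately fourfold increase in miR-26a and twofold increase in miR-26b, relative to U6 and time-matched uninduced cultures, in both lines at day seven. Both are reasonable candidates to take forward, with miR-26a first because its change is larger. They share a seed sequence and probably many targets, so functional work should include joint inhibition. Those experiments will establish whether their response to osteogenic medium contributes to bone formation.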